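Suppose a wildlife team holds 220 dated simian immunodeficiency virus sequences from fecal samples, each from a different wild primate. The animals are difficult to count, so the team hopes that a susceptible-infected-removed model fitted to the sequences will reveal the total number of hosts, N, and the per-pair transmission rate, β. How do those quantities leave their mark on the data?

Sequences reflect a tree whose branchings arise from transmission. With S susceptible and I infected hosts, transmissions occur at rate βSI. Early on, S is nearly N, so each infected animal transmits at about βN. Doubling N while halving β leaves early growth unchanged.

This trade-off likely contributes to a bias seen in idealized simulations: converged birth-death SIR fits in BEAST2 v2.1.3, under default priors, place N around fivefold too high and β typically tenfold too low. Outcomes vary by lab and aren't established for wildlife sampling, so test your configuration on several matching simulated alignments with known parameters.

As susceptibles dwindle, branching slows, so candidate parameters can be judged by the trees they generate. At each Markov chain step, simulate ten trees, randomly pruned to 220 tips. Ladderize these and your rooted, time-scaled maximum-likelihood tree, divide each tree's branch lengths by their mean, and favor proposals with higher average normalized subset-tree kernel scores.

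This is kernel-based approximate Bayesian computation, which recovers simulated N and β much better. Adopt it for that pair, with intervals, leaving removal and sampling to BEAST2.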